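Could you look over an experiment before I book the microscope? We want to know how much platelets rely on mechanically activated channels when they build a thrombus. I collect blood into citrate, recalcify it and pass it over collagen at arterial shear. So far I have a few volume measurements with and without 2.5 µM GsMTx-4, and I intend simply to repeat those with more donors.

Your design needs two more conditions. GsMTx-4 at that concentration also weakens P2X1 calcium signals by about two fifths, and P2X1 contributes to thrombus building, so a vehicle comparison may exaggerate the mechanical share.

Start with washed platelets loaded with Fura-2, supplying external calcium and 0.32 U/mL apyrase. Establish that 1 µM NF449 leaves no response to 10 µM α,β-methylene ATP. Measure the peptide's interference there yourself, as the evidence on its size is modest.

For perfusion, keep vehicle (C) and GsMTx-4 (G), then add 1 µM NF449 alone (N) and with GsMTx-4 (NG), equalising solvents. Those last two provide your answer. Within each donor, 100 × (1 − NG/N) gives the P2X1-independent, GsMTx-4-sensitive percentage of the remaining thrombus, while 100 × (N − NG)/C expresses it against untreated volume.

Watch N closely. Expect it to be roughly a third below C in PPACK blood, but recalcified citrate may behave differently. If they match, investigate desensitised P2X1 or inactive NF449 before interpreting anything.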